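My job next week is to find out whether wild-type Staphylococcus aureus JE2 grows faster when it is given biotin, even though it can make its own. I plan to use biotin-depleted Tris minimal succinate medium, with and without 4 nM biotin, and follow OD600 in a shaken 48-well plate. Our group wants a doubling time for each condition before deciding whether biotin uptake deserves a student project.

These doubling times arise from the supplement and the incubation temperature together. In this medium, 4 nM biotin shortens JE2's doubling time by about a third at 30°C, yet makes no detectable difference at 37°C. A routine 37°C plate could therefore end the project for the wrong reason. Labs differ in what they find, so I need to check our own stock and medium. I'll divide one washed, dilute inoculum between 0 and 4 nM biotin, in triplicate at both temperatures, and treat 30°C as the main test.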